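A microbiologist would expect sticky bacteria to settle out in a standing tube. But to settle, cells must also find each other and build clumps big enough to sink. A surface protein can leave settling unchanged and still make cells harder to separate once you've spun them together.

A worm geneticist, similarly, expects the regulator DAF-16 to announce itself by turning on two familiar genes. For unknown reasons, a sensory mutant can need DAF-16 for its longevity and turn on neither. The biology is unrelated, but both tests insist on something that real activity needn't deliver. Now try this.

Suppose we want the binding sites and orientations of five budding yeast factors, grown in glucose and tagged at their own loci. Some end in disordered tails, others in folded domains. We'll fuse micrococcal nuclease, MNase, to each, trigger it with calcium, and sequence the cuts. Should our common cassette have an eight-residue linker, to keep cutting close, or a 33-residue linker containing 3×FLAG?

Ask what has to happen between the event and the signal, because that's where positives get lost. Our bacteria had to sink, and our worms had to induce particular genes. Our factor has to get its nuclease onto DNA. With eight residues, a fusion can fail to cut altogether, probably because a domain holds it out of range. You'd call a perfectly good binder a nonbinder.

Would the others at least cut more sharply? No analogy tells you that, but in practice they needn't, and symmetric cuts can stay symmetric.

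So take the 33 residues, with the epitope between factor and MNase. If you want direction, tag the end nearest DNA. Call sites at about 30 seconds, and read orientation from strong motifs in that same sample. Late peaks with poor motifs need independent evidence.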